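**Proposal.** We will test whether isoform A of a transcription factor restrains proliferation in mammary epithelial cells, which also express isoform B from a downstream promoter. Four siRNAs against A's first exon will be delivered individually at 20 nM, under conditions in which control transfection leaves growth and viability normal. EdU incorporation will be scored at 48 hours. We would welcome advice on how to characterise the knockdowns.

**Review.** Delivery toxicity is the standard concern in a proliferation assay, but your transfection conditions already answer it.

I am more interested in the unstated premise that an intervention aimed at one output of a gene leaves its other output as a fixed background. Related outputs need not be independent. The cell may compensate for the loss, or the reagent may act indirectly through other genes, and neither explanation has been established.

Here the supposed background is B. Imagine A at 0.25 of control. You would take the A/B ratio to be 0.25 of normal as well, yet it would be 0.17 with B at 1.5, and 0.42 with B at 0.6. You would understate the skew in the first case and overstate selectivity in the second, and might assign to A a growth effect caused by B.

The proposal should anticipate that isoform-specific siRNAs often raise or lower sibling isoforms, even those with their own promoter. The shift is generally smaller than the target's, and its direction varies with the siRNA, so only a pilot will reveal it.

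Please specify qPCR for A, B and a common region for each siRNA, over three independent transfections. Include two separate non-targeting transfections and a pool against both isoforms. Count a change in B as real if it recurs and exceeds control variation. Retain that siRNA provided A falls, and falls relative to B, but treat roughly equal losses as whole-gene knockdown. Then compare EdU incorporation with A, B and A/B across all four siRNAs.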